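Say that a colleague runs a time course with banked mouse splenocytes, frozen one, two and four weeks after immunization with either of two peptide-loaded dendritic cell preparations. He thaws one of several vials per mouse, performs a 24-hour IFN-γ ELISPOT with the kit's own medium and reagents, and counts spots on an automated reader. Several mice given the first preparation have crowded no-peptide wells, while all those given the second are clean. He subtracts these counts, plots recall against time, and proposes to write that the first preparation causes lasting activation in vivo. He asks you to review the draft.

The activation claim and the recall curves both need another plate. A proprietary ELISPOT medium can give high no-peptide counts in only one immunization group, with thawed cells as well as fresh ones. The second preparation's clean wells therefore do not clear the medium. Subtraction does not rescue the curves either, because any cell that makes a spot both with and without peptide is removed from the recall estimate.

The essential step is to put the same cells into two media side by side.

1. Make base RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual concentrations of sodium pyruvate and penicillin-streptomycin. Leave out serum.
2. Thaw spare vials from mice with crowded wells and mice with clean wells. Split each sample between this RPMI and the kit medium.
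3. Plate 400,000 cells per well. In each medium, include matching peptide at 20 µg/mL, irrelevant peptide, no peptide and a positive control.
4. Incubate for 24 hours, and follow the kit instructions in all other respects.
5. Tabulate every animal's no-peptide counts next to its peptide counts.

If RPMI loses the peptide response along with the background, he should look at viability and the positive controls. If background stays high in both media, he should investigate cell handling and activation in vivo. If it is now low in both, suspicion falls on the freezing of those vials or on the original run.

If background falls only in RPMI while recall holds, he has a usable assay. That outcome would not reveal the cells' state at harvest, since the kit medium might either stimulate primed cells or sustain activity that began in the mouse. He should then replace "lasting activation in vivo" with "medium-dependent background" and rebuild the curves using RPMI for both preparations at every time point.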